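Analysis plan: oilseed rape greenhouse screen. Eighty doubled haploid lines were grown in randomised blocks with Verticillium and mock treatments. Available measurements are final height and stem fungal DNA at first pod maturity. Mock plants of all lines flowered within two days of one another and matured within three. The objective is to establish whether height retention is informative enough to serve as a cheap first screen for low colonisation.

The primary analysis will be the unadjusted correlation between line means. A correction for development would be needed to interpret this correlation if lines differed appreciably in maturity, because timing can influence both stunting and colonisation and so connect traits with separate loci. These lines flower and mature almost together. Little association can arise that way, and maturity will not enter the model.

For each line, we will divide mean inoculated height by mean mock height to compensate for inherited stature. We will plot this ratio against log fungal DNA, inspect block effects and outliers, and report the correlation with a 95% interval obtained by resampling lines.

A strong negative correlation would mean that lines retaining more height carry less fungus, and would support height as a preliminary screen. A weak or positive correlation would mean that fungal assays remain necessary for every line. Any promising relationship will be checked in a second season with shared reference lines. Conclusions will apply to the greenhouse, since stunting may not appear in field crops.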